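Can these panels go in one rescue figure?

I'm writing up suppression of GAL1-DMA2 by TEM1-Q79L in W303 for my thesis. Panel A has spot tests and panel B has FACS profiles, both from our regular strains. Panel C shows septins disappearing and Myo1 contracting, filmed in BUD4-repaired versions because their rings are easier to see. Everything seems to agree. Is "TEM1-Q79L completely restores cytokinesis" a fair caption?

Not yet, because your filmed cells may not finish dividing on time. This suppressor restores septin clearance and colony growth with either BUD4 allele, but FACS shows rescued division only with W303's native truncation.

Run FACS and spots on wild type, GAL1-DMA2, TEM1-Q79L and the double, each with both alleles and matched tags. Also film the truncated GAL1-DMA2 and double strains. Arrange the figure by allele, showing clearance, constriction, 1C recovery and growth separately beside the unsuppressed control. Your caption should name the steps rescued in each background.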